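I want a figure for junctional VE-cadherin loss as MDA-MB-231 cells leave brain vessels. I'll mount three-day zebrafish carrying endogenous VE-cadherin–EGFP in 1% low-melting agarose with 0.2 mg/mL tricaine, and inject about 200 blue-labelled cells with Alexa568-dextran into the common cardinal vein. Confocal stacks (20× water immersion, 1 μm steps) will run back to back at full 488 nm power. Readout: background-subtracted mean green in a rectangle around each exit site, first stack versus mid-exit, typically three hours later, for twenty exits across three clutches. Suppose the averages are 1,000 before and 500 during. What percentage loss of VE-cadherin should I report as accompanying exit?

The arithmetic gives 50%, but my two measurements differ in more than the cell's exit. The first comes from fresh EGFP, while the second follows three hours of continuous stacks at full laser power. Using the same rectangle doesn't cancel that, and background subtraction doesn't restore bleached signal.

Could bleaching be large enough? At roughly one stack every two minutes, I would collect 90 stacks, and losing just 0.8% per stack would halve the signal. That is quite plausible at full power, and replacement by newly made, matured EGFP is unlikely to keep pace. Drift could add error, but bleaching pushes all twenty exits in the same direction. The dextran is no reference, because it bleaches differently and can leak or clear.

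I can't report any percentage loss of VE-cadherin from these numbers. Much or all of the fall could be bleaching. I need comparable junctions without tumour cells, at similar depth in the same registered stacks, and should calculate the local loss as one minus the exit site's retained fraction divided by theirs. If they also fall to 500 from 1,000, there is no exit-specific loss, whereas a fall to 800 would give 37.5%. I'll also lower the power and space out the stacks.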